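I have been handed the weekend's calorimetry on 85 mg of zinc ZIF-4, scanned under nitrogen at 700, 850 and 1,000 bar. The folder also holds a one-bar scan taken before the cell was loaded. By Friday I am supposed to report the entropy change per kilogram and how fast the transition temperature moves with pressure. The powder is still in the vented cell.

Most people would pool all four scans and divide by 85 mg. But hours of nitrogen in the pores can lastingly move the transition tens of kelvin and deactivate much of the powder, even far below collapse thresholds. I must treat it as a new material. I'll rescan it widely at one bar for my reference, then get mass fractions by diffraction above and below the transition. With f = 1 − w(dense polymorph) − w(untransformed), I'll report both ΔS(total) and ΔS(total)/f. My slope gets only pressurized points, since venting probably releases gas.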